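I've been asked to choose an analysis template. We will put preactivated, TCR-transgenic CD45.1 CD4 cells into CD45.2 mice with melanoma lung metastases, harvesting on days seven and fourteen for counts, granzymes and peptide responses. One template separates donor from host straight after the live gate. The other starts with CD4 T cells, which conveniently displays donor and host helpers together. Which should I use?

The order would be irrelevant if both ended with the same cells. But the second makes the population's usual description a condition of membership. Anything real that departs from the description goes unexamined, and the remainder seems to confirm it. I remember this from Prokka, which annotates bacterial genomes on the assumption that protein genes don't overlap RNA genes. A real gene that overlaps even a dubious RNA prediction simply drops off the list.

My assumption would be that transferred CD4 cells all display CD4. In these lungs, a large fraction don't by day seven. That fraction kills better, makes IFN-γ and TNF-α together less often, and has more granzyme by day fourteen. The second template would give me a smaller, less cytotoxic, more polyfunctional population than the mice contain.

I'll take the first. Live singlets go straight to CD45.1, with the boundary set on tumour-bearing mice that receive no transfer. That gate supplies overall counts and function, and CD4 only divides it afterwards. Since peptide restimulation can lower CD4, I'll keep unstimulated wells for subset proportions at both harvests, and tabulate all donors beside the two subsets.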